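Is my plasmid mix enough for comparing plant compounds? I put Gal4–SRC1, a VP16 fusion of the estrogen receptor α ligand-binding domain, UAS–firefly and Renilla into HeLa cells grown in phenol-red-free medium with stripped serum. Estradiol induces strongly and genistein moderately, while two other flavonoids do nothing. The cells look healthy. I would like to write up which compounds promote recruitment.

Yes, it is enough. An extra plasmid can matter for receptors that partner with RXR, such as FXR, where leaving RXR out can hide real coactivator recruitment. You are using estrogen receptor α, which forms homodimers, so no partner is missing.

Calculate firefly/Renilla for each well and express it relative to vehicle. Confirm the pattern across concentrations and independent transfections, with your normal empty VP16 control. You can then describe the two flavonoids as producing no detectable SRC1 recruitment under these conditions.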